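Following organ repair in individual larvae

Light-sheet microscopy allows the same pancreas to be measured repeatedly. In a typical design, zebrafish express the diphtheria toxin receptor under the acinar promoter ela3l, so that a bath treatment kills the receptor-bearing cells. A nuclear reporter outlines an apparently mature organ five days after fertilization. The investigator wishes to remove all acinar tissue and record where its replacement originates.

Schedule ablation for when developmental proliferation falls, at about seven days, confirming the age with 48-hour EdU labeling of untreated siblings. The younger pancreas looks mature but is dividing rapidly, and immature cells probably acquire the receptor only after washout. Their regrowth can conceal any progenitor contribution, whatever the dose. Allow this system 72–96 hours of exposure, and pilot both earlier and later starts, since the best window is unproven. Two to four days after washout, acinar nuclei, especially EdU-positive ones, should be nearly absent. If dividing cells are common, start later.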